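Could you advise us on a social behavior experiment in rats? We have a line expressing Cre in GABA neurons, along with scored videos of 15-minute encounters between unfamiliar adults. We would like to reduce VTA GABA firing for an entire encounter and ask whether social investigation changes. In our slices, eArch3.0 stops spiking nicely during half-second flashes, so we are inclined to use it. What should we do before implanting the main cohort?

Make eNpHR3.0 your first candidate, and verify it over the full 15 minutes in awake rats. In mouse VTA GABA cell bodies, its effect can last half an hour, whereas eArch3.0 suppression can weaken during the first minute. Your slice flashes cannot reveal how an intact circuit responds to prolonged ion pumping. If firing recovers early, you could wrongly dismiss a role in social behavior.

Even in mice the evidence is sparse and findings vary between labs. Rats need their own validation, so treat these mouse settings as starting values.

First, deliver about 0.5 µL of Cre-dependent AAV5-eNpHR3.0 per site bilaterally, and allow four weeks or more. Prepare fluorophore-only rats to receive equal light power and duration.

Next, fit pilot animals with optrodes carrying 200 µm, 0.22 NA fibers, and set 532 or 561 nm light to about 10 mW. Less power means less heat, but use it only if suppression endures.

Find responsive cells with one-second flashes separated by ten seconds. Shuffle the lit and unlit bins, and retain cells whose real decrease beats 95% of the shuffled differences.

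Then run the decisive test, which is 15 minutes of continuous light during an encounter. Express activity as 100 × lit firing rate / unlit firing rate, taking the denominator from a comparable encounter. Resolve the opening minute in seconds and the rest in minutes, since pooling can disguise recovery.

Finally, run one-sample tests against 100% for each bin, with Bonferroni correction. Proceed if firing stays reduced and the closing minutes look about as suppressed as the opening ones. Values creeping toward 100% mean that the cells are escaping.

Expect reduced firing without assuming silence. Halorhodopsin can also load cells with chloride and produce rebound, so extend the recording if you score anything after the light ends.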